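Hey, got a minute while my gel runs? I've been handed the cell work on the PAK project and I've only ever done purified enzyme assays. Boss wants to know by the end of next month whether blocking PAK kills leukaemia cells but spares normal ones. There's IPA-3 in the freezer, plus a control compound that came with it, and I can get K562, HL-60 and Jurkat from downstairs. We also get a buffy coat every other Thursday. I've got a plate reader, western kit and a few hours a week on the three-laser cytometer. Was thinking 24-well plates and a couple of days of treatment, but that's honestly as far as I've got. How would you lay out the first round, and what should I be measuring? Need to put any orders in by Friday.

I'd run all three lines and buffy coat PBMCs, resting and CD3/CD28-stimulated, since sparing non-dividing cells proves little. Use 96-well plates to save cells, with 200,000 cells/ml throughout, because density shifts IPA-3's potency.

Try six doublings from 1.25 to 40 µM of IPA-3 and the control (probably PIR-3.5), with matched DMSO and a staurosporine control. Use fresh aliquots and omit mercaptoethanol, which inactivates IPA-3. At 48 hours, measure annexin V/PI with counting beads to separate killing from arrest. Aim for three runs and three donors.

Check PIR-3.5 against DMSO in each cell type first, as it can kill far more HL-60 than IPA-3 does. If it's toxic, don't subtract it or conclude that IPA-3 acts off-target. Rely on a second inhibitor and, later, knockdown.

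Blot phospho-PAK1/2 (Ser144/141) and total PAK at two hours, scaling up at the same density, to check that killing doses inhibit PAK. Spared cells may simply accumulate less IPA-3, so compare its fluorescence in unstained cells at one hour (405 nm laser, 450 nm filter), subtracting untreated background and dividing by diameter cubed.

By Friday, order those reagents, Ficoll and an unrelated PAK inhibitor such as FRAX597. IPA-3 is thiol-reactive, so you'll want both inhibitors to agree.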